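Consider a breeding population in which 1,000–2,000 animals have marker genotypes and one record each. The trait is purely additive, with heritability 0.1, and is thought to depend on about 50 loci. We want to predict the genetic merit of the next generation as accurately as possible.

Write each record as y = Σxⱼaⱼ + e, with allele counts xⱼ and effects aⱼ. Locus j, at frequency pⱼ, supplies variance 2pⱼ(1−pⱼ)aⱼ², so among 50 unequal terms a few dominate. GBLUP's common marker variance ignores this concentration, while tree splits can exploit it. Hence a tuned random forest can win, especially with few, noisy records. Adding loci dilutes the dominant terms, lowering forest accuracy while leaving GBLUP's almost unchanged. The crossover is uncertain, so simulate 50, 100 and 5,000 loci and compare both models' correlations with true merit on identical replicates.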